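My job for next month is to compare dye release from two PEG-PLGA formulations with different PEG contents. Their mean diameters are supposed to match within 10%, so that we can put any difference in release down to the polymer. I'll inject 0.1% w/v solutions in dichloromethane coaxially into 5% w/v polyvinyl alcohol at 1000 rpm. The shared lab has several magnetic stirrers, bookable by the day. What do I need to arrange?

First, I'll book the same physical stirrer for every preparation day and keep one bar, vessel and needle with it. Simply writing "1000 rpm" in the protocol won't do, because switching stirrers can change mean diameter by about a third. I might blame PEG content and start adjusting a recipe that was fine. Admittedly, that shift is only demonstrated for one pair of models. But it could come from a worn unit, so I won't count on a matching model name either.

Next, I'll make three independent batches of the low-PEG formulation as my reference and size at least 200 particles from each. I want the batch means to agree well inside 10%, however widely single particles vary. Then I'll make the other formulation and confirm the size match before starting release measurements.

Bringing in a backup would mean comparing three reference batches per unit, noting actual bar speed and bath temperature, and accepting it only if both gap and scatter sit well inside my limit. Waiting for a slot is cheaper, so I'm reserving one stirrer by serial number.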